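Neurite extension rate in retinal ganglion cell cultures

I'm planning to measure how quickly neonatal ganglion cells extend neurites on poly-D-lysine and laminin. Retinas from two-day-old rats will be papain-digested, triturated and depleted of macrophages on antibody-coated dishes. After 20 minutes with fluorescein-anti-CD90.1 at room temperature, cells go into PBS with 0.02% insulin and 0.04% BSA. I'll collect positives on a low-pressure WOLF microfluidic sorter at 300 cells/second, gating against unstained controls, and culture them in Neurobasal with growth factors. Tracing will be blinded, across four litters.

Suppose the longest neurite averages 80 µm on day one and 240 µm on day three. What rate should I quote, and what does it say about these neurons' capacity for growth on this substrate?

Let's start with what sorting was built for: blood cells, which are small, round and tolerate suspension. Do our neurons qualify? At two days old, after papain and trituration, they are largely rounded cell bodies with few processes left to shear. We might still worry that sorting injures them and stunts regrowth, but this instrument runs at roughly two psi or less, without high-speed droplet formation. That should add little to the stress of trituration. Any brief recovery lag would also mostly affect the first day, before our measurement interval begins.

Blood cells also tolerate waiting in simple buffer, which neurons do less well. At 300 per second we process about a million cells an hour, so we should sort modest batches and collect into growth medium. With insulin and albumin present, a short wait is more likely to cost some yield than to slow the survivors for days.

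So we subtract 80 from 240 µm and divide by two days, and quote about 80 µm per day, or 3.3 µm per hour, as mean net extension of the longest neurite between days one and three. The surviving neurons are capable of substantial outgrowth on poly-D-lysine and laminin in this medium. Since our average includes pauses and retractions, it is not their maximum speed.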